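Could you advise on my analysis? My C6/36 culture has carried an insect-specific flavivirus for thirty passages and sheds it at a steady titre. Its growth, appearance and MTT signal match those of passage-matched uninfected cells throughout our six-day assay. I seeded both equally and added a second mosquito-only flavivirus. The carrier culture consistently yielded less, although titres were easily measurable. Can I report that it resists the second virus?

Your carrier cells remain as healthy as their controls for the whole assay, and that is the detail that matters. C6/36 cells have defective Dicer-2, so a fresh infection with an otherwise harmless virus can damage them and depress challenger yields, even after equal seeding. Your long-established culture shows no such injury. Go ahead and report exclusion.

1. For each independent experiment, calculate log10(titre from previously uninfected cells / titre from carrier cells). A value of 1 corresponds to a tenfold drop.
2. Give the mean and confidence interval, and state the detection limit.
3. Show your existing growth curves and relative viability, calculated as 100 × carrier MTT signal / uninfected signal, alongside the titres.
4. State the passage number and harvest day.

You can say that persistent infection reduces this challenger's yield in healthy cells lacking functional Dicer-2. Whether RNA interference adds further suppression in competent cells is a separate question, and your present claim does not depend on answering it.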